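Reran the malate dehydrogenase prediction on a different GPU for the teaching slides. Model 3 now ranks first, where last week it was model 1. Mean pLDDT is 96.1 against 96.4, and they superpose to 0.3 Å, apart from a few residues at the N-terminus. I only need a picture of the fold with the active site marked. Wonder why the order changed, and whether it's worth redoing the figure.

Keep the figure you have. A 0.3 Å difference will be invisible on a slide, and a wandering N-terminus is normal.

The models are essentially tied, so it takes very little to reorder them. Different GPUs round calculations slightly differently, and a changed random seed or alignment can have the same effect. At a pLDDT of 96, a gap of 0.3 says nothing about which is better.

If you still need to mark the active site, show the catalytic histidine and aspartate and the substrate-binding arginines as sticks. Superposing a crystal structure with NAD bound lets you add the cofactor, which helps students spot the pocket. Label the picture as a prediction and save the coordinates with your graphics session for next year.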